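A nasal swab travels to the laboratory carrying enzymes that destroy RNA. Adding a protease on arrival cannot recover what was lost on the road, whereas RNA collected straight into protease solution keeps for days, probably because those enzymes are digested.

Even deep cold may not halt change. Over months at −80°C, the plasma protein apolipoprotein F slips off its LDL particles, so the bound amount reads low. In both cases, waiting alters what will be measured.

**Exercise**

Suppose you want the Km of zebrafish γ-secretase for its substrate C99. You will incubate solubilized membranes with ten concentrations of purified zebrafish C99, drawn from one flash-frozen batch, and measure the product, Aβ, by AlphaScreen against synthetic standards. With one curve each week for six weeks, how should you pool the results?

**Solution**

Each run uses older material, so the runs may not be replicates. Freezer time corresponds to the swab's journey, and the protein's state of association, like the apolipoprotein's, may drift.

In the usual γ-secretase assay, frozen C99 can give a strong plateau but scattered, lagging or stepped low points, particularly after a week. Aggregates probably link the beads, exaggerating scarce product. For zebrafish this is only a suspicion, but pooling could yield a precise, wrong Km.

Use C99 immediately after purifying it for each curve. Before pooling anything, serially dilute low-substrate reactions, since synthetic standards miss the effect. Include only runs whose dilution-corrected concentrations agree within replicate error.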